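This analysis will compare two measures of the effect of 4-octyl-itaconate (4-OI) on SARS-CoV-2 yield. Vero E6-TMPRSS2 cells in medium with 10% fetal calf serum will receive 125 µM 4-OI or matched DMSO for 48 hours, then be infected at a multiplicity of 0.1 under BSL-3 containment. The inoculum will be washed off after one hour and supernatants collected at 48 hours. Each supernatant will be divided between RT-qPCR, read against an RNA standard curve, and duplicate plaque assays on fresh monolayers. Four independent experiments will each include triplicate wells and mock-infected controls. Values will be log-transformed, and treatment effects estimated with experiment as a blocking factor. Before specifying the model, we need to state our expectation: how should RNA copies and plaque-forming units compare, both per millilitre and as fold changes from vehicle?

Let's put the two counts side by side. PCR detects RNA from infectious particles, inactive particles and lysed cells, while plaques count only successful infections. As a rough estimate, we expect a thousand to ten thousand copies per plaque-forming unit. If 4-OI reduces replication, both counts fall and that offset largely cancels in the fold change.

Could we just be killing the cells? For cell loss alone to give a hundredfold drop, we would need to lose roughly 99% of the monolayer, while losing 20% costs only 0.1 log. Cultured cells generally tolerate 125 µM 4-OI in serum, so toxicity is unlikely to explain a large effect. Viability in treated mock wells would document that.

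Does either measurement hit a limit? By 48 hours, vehicle cultures may have plateaued, with infectivity decaying faster than RNA. That could separate the fold changes severalfold, but is unlikely to erase an effect of several logs. At the bottom, residual inoculum sets an RNA floor. However, if washing leaves roughly 1% of our 0.1 units per cell, against a vehicle yield of roughly ten or more, we have about four logs of room. Only near-complete inhibition would reach that floor.

So we should expect RNA copies per millilitre to sit roughly three to four logs above plaque titres, with both falling by broadly similar factors under 4-OI. We can model a large assay offset and a treatment-by-assay interaction expected to be comparatively small, pairing measurements by supernatant and treating plaque-free samples as below the detection limit.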